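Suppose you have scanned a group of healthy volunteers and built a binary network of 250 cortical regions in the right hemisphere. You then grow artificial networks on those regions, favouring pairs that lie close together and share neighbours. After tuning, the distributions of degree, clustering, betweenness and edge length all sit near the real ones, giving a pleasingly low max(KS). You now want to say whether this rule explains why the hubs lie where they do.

A specialist would notice that your claim concerns locations, while your evidence consists of distributions. Move short edges, keeping their lengths similar, and the score jumps, mainly through clustering. Move long edges and it reacts less, although the hubs shift more. So your low score chiefly vouches for local structure.

Take the real edges longer than about 90 millimetres and calculate the fraction your model contains. Compare that with the fraction below 30 millimetres. Then rank-correlate real and modelled degree, region by region. If long-edge recovery and that correlation are poor, you haven't explained the hubs.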